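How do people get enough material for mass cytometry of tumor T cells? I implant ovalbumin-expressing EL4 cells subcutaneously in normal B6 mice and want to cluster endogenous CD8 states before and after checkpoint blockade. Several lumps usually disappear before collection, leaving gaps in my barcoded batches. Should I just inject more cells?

More cells may still succumb to the initial CD8 attack. Deplete once, with 200 µg of anti-CD8 intraperitoneally as you implant, and all your mice may grow tumors. Collect around three weeks later, when recovered CD8 cells should be numerous and carry exhaustion markers. Run an isotype comparison first, since transfer between models is uncertain.

Add a CD103 channel and an undepleted group receiving your blockade. Short-lived immune disruption at implantation can stop radiation plus anti-CTLA4 from curing tumors, though that regimen is untested starting three weeks after depletion.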